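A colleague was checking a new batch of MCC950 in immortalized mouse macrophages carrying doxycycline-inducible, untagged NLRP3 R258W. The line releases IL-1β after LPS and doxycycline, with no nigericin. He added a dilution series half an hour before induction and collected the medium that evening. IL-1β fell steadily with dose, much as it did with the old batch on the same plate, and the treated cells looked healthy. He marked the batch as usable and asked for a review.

His conclusion is sound. The only feature that might give a reviewer pause is that the cells signal without a trigger, because some NLRP3 constructs that do so respond poorly to MCC950. Those constructs are fusions in which an added domain forces the protein into clusters, probably loosening the closed NACHT conformation that the drug stabilizes. They would be a poor choice for checking a batch, since good compound could look inactive.

This line expresses untagged R258W. Its activity comes from a disease mutation, and there is no attached scaffold to drive clustering. R258W remains sensitive to MCC950, and constitutive activity by itself is no reason to expect otherwise.

The routine analysis therefore applies. He should express each well as 100 × treated/vehicle, plot the values against log concentration, and confirm that the old and new curves agree within the assay's normal variation. Additional inhibitors and an ATP-binding mutant would add nothing to this decision. He can file the curves with the lot number and release the batch for use.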